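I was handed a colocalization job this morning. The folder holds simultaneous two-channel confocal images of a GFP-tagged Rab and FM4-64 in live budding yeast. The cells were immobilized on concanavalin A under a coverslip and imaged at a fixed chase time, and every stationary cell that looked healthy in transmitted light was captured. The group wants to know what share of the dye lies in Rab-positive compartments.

Do I need an extra screen in the dye channel? I would with immobilized Tetrahymena, where apparent multivesicular phagosomes collect FM4-64 as the mount ages, especially in polyethylene oxide. But these are budding yeast, which have walls and do not phagocytose. That reason for rejecting cells is absent, and dye reaching the vacuole membrane is normal transport.

I'll keep the healthy cells as selected and threshold each channel separately. Then I'll divide the dye intensity in pixels shared by both masks by the intensity in the whole dye mask, and report that fraction with the chase time.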